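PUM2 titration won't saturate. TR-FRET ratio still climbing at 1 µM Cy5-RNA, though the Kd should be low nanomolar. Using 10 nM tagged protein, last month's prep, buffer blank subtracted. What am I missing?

You're most likely missing a background that rises with Cy5-RNA concentration. At hundreds of nanomolar, free acceptor gets close enough to the long-lived donor for diffusion-enhanced FRET, and some direct Cy5 fluorescence may also leak through. Both grow roughly linearly, and a buffer blank removes neither, so a saturated binding curve could be hiding underneath.

Repeat the titration alongside a matched series containing donor reagent and Cy5-RNA but no PUM2, and subtract point by point. Add a third series with protein and unlabeled specific RNA in about 100-fold excess. Twofold dilutions from 100 nM down to about 0.05 nM should cover the useful range. If the controls climb with the same slope and the difference plateaus, you have your answer. Look at the raw channels too, since falling donor emission inflates the ratio.

I'd also drop the protein to 0.5 to 1 nM if the signal allows. At 10 nM you will deplete the RNA and mostly measure the concentration of binding sites. Use a quadratic fit if protein remains near the Kd, and read at one and two hours to check equilibration.

If the corrected signal still climbs, nonspecific RNA binding is next. An RNA with the UGU recognition core mutated should show the same climb without the high-affinity phase. Try 150 mM salt, 0.01% Tween-20, 0.1 mg/mL RNase-free BSA and about 10 µg/mL tRNA.

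If almost nothing remains after subtraction, suspect the reagents. Last month's prep may be fine if frozen in aliquots, but is more doubtful after weeks in the fridge or repeated thawing. Compare it with a fresh, spun aliquot, check the RNA on a denaturing gel, and test the donor with another tagged protein.

Should TR-FRET remain ambiguous, titrate PUM2 into 0.5 to 1 nM labeled RNA and use polarization or a gel shift. Before pipetting anything, though, replot your existing data on a linear axis. A sharp early rise followed by a straight line suggests tight binding plus background.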